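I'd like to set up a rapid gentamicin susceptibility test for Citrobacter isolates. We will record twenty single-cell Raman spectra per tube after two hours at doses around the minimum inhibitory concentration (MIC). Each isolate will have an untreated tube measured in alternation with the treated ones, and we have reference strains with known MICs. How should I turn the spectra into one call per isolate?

Instrument drift is the usual fear, but alternating with untreated cells exposes both groups to it about equally. I would think harder about reducing many individuals to one answer. When members of a group react differently, the unmoved ones water down the total, and those moving in opposite directions erase each other. Protein chemists meet this when an antibody binds both the singly and doubly phosphorylated forms of a protein. A drug turns one into the other, and the blot can look untouched.

Your cells could offset each other too. Near the MIC, some susceptible E. coli gain nucleic-acid signal and lose protein signal, some do the reverse, and others look untreated. Averaging then favours a false call of resistance, and a linear classifier cannot cut both tails away from the centre. For Citrobacter this is only a suspicion, so check it first.

Subtract the same-strain, same-day control mean from each background-corrected, normalised spectrum. Run principal component analysis on a susceptible reference strain's differences, and see whether treated scores spread beyond the controls on both sides. If they do, keep both tails and train a radial-kernel support vector machine on the full difference spectra, contrasting untreated cells with cells at inhibitory doses. Classify each new cell, let the majority decide, and validate against known MICs on days and strains withheld from training.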